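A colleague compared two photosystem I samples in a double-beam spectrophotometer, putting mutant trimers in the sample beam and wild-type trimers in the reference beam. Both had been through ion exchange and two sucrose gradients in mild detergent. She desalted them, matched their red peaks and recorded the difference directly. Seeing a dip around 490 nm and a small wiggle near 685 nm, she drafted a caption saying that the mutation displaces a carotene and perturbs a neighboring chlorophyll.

Put both samples through one more gentle sucrose gradient and check whether the dip survives before keeping this caption. Optical subtraction includes everything in the cuvettes. Loose carotenoid can outlast two gradients, and a surplus in the reference cuvette looks like a loss from the mutant. A single surplus carotene per monomer contributes around 2% of the red peak height. Matching red peaks does not correct it, desalting is unlikely to remove it, and HPLC would include it in the total.

Begin by scanning an aliquot of each sample separately against its matched blank, at about 0.8 absorbance at 680 nm. The direct trace lacks the individual spectra needed for scaling.

Add an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside to what remains. Load fresh 10–30% sucrose gradients made in that buffer and centrifuge them together in a swinging-bucket rotor for 12 hours at 240,000 × g. Keep the detergent mild so that integral pigments stay put. Recover both trimer bands and repeat the separate scans.

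Correct all four baselines. Divide each spectrum by its area from 550 to 750 nm, then multiply by its chlorophylls per monomer, using equal counts if the chlorophyll has only shifted. Compute mutant minus wild type for each stage and superimpose the curves.

If the dip is gone and the wiggle is unchanged, remove the carotene claim. If the dip is merely smaller, run a further gradient to see whether it settles, as the evidence is too thin to promise that three suffice. If the wiggle changes too, investigate damage or free chlorophyll. A dip of unchanged shape and depth, beyond the variation between wild-type batches, merits confirmation by a structure or by pigment analysis of the repurified trimers. Should weak binding itself interest her, she should show both stages, because repurification could erase a real effect.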